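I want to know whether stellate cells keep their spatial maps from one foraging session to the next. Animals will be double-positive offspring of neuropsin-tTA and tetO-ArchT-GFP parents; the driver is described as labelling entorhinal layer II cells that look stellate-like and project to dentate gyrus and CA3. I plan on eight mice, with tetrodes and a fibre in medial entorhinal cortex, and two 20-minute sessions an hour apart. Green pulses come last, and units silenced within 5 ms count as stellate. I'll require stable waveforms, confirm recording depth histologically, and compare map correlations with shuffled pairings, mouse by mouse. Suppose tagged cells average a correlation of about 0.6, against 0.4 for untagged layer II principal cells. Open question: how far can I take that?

A wrong conclusion that survived these controls would most plausibly begin with cell identity. Rapid silencing shows that a unit expresses ArchT, and histology shows where it was recorded, but neither shows that it is stellate. If the cross also labelled pyramidal cells, they would pass both checks.

The driver's description makes substantial contamination unlikely. Projection to dentate gyrus and CA3 is characteristic of reelin-positive layer II stellate cells, whereas calbindin-positive pyramidal cells largely project elsewhere, and the morphology agrees. The amount required also matters. If stellate cells really averaged 0.4, pyramidal cells correlating at an exceptional 0.9 would have to form 40% of the tagged group to raise it to 0.6. A small admixture resembling the untagged population would merely narrow the gap. Reelin and calbindin staining of the existing sections would document specificity, but the interpretation need not wait on it.

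Indirect silencing is also a minor concern, since the 5 ms limit leaves little time for a network effect and stellate cells provide little direct excitation to neighbouring principal cells. Because the light comes last, it cannot have altered either map.

The comparison between groups needs more care than the stability itself. Map correlations rise with spike count and spatial tuning, so a gap of 0.2 could partly reflect more sharply tuned cells in the tagged group. Matching on rate and within-session reliability would show whether retention itself differs.

Provided 0.6 clearly exceeds the shuffled values across mice, the result supports the conclusion that tagged stellate cells largely keep their spatial maps over an hour in the same environment, and that their maps are more reproducible than those of untagged layer II principal cells. The untagged group probably includes unlabelled stellate cells, so it should not be called pyramidal. Stability over days or across environments remains a separate question.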